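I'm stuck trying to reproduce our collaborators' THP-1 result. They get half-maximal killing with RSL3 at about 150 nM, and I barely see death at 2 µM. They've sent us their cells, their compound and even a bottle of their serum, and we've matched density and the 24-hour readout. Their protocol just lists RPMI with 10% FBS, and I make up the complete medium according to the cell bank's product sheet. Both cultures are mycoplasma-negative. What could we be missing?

My best bet is 2-mercaptoethanol. The ATCC recipe for THP-1 includes it at 0.05 mM, so you are probably adding it while your collaborators may not be. It supplies cells with cysteine independently of system xc-, and although RSL3 acts downstream on GPX4, the thiol can blunt that too, possibly by scavenging radicals. Check your recipe, and ask whether they really leave it out or just didn't write it down.

This protection may not hold in every cell type, so test it in yours. Wash the cells and split them into medium with and without it for two or three passages. Then run RSL3 from about 5 nM to 10 µM in both, with and without 1 µM ferrostatin-1, using each arm's own medium for dosing and vehicle controls. Include an arm where you withdraw it only at plating, to see whether that is enough. If the vehicle wells stay healthy, the EC50 falls toward 150 nM and ferrostatin rescues, you have your answer.

If your recipes agree on that, or removing it makes no difference, look next at the base medium and other supplements. ATCC's RPMI has extra glucose, pyruvate and HEPES compared with the standard formulation, and anything containing selenium or vitamin E can protect strongly. Compare product numbers and use exactly theirs, allowing a week or two for the cells to adjust.

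After that, I'd suspect compound handling. RSL3 can be lost through precipitation or adsorption in aqueous intermediate dilutions, so make the series in DMSO and dilute into medium just before dosing. A sensitive line such as HT-1080, in medium without 2-mercaptoethanol, should die at a few hundred nanomolar, which would confirm that the stock survived shipping. Also check that you use the same viability assay, since ATP and dye exclusion can give different curves, and that neither lab differentiates with PMA first.

If the gap remains, have them send a bottle of their complete medium, thaw a fresh vial of their cells into it, and send them yours. If resistance follows the bottle, it is the medium. If it stays with your lab, walk through the dosing together on a video call.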